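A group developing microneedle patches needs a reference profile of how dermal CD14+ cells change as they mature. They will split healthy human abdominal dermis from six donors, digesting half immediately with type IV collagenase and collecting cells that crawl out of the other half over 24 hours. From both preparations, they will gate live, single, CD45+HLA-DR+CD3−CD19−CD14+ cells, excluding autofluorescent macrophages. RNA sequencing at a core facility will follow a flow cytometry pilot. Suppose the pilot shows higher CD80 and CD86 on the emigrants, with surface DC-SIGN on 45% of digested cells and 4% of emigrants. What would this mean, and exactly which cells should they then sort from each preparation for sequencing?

Comparing digested cells with emigrants works as a maturation experiment when the gate holds one cell type and the cells that leave fairly represent those that were there. For conventional dermal dendritic cells, that is roughly true. We have to ask whether it holds for CD14+ cells, because higher CD80 and CD86 with lower DC-SIGN looks so much like maturation that we could easily stop there.

Could the enzyme explain it? Cleavage would lower staining on digested cells, yet they have more DC-SIGN, so it cannot explain that difference, although it might exaggerate the costimulatory one. Donor variation is handled by splitting each sample. Digestion will induce some stress transcripts, but these are fairly recognisable and would not account for so large a surface change.

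The gate is the weak point. Even without autofluorescent macrophages, it contains CD1c− monocyte-derived macrophages, which often carry DC-SIGN and tend to stay in tissue, and CD1c+ dendritic-like cells, which carry less and emigrate more readily, although results on this difference in emigration are mixed across labs. Digestion recovers both, whereas crawling out selects the mobile ones. We could therefore go from 45% to 4% without any cell losing DC-SIGN, and some of the CD80 and CD86 rise could arise the same way. Bulk sequencing would then present differences between cell types as maturation, consistently across all six donors.

Matching on DC-SIGN negativity would not rescue us, since that marker may itself change with maturation. CD1c is a better anchor and generally survives type IV collagenase, although matching on it cannot prove that the cells share an origin.

The pilot probably reflects selective emigration in large part, with some real maturation, though these numbers cannot separate the two. We should add CD1c and sort live, single, non-autofluorescent CD45+HLA-DR+CD3−CD19−CD14+CD1c+ cells from both preparations, without gating on DC-SIGN, CD80 or CD86. We then compare within donors and describe the result as the emigration-associated maturation profile of that subset alone.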